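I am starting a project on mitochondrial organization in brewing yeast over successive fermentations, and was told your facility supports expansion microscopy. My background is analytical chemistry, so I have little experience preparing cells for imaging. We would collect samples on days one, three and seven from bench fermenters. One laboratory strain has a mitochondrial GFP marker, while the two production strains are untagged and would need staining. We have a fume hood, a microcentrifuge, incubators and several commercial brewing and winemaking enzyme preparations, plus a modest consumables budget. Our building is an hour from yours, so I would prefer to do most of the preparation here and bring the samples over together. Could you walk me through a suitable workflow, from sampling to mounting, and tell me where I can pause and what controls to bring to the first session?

I would use one antibody-based workflow for all three strains and bring finished gels. Avoid MitoTracker, since uptake changes with membrane potential during fermentation.

- Fix immediately in 4% formaldehyde for 30 minutes in the hood, then wash. Pause here in PBS at 4°C, protected from light, until day seven.
- Digest walls with Zymolyase 100T, around 0.2 mg/mL in buffered 1.2 M sorbitol, for 30 to 60 minutes at 30°C, until cells darken under phase contrast. Older cells take longer. Your winemaking beta-glucanases may substitute, so test them alongside.
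- Permeabilize with 0.1% Triton, block with BSA, and stain with anti-Por1 and an Alexa Fluor 568 secondary.
- Anchor overnight in 0.1 mg/mL Acryloyl-X.
- Settle onto polylysine coverslips and polymerize in standard acrylate expansion mix for an hour at 37°C.
- Digest with 8 U/mL proteinase K overnight at room temperature. Gels can then wait several days, and travel, in cold PBS.
- Here, expand with three 20-minute water washes and mount on polylysine-coated glass-bottom dishes.

Bring unexpanded cells from every sample to measure expansion, a control without primary antibody, and the stained GFP strain to confirm labeling. Rehearse on spare day-seven cells first, as their walls are toughest, and disperse flocs with 10 mM EDTA after fixation.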